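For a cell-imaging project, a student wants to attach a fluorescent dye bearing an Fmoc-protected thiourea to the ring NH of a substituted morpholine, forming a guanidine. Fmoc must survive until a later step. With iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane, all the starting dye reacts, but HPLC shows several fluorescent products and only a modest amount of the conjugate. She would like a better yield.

**Where is the dye probably going?**

TMP, although bulky, competes with her secondary amine for the carbodiimide intermediate. Its adduct weighs 107.16 Da more than the thiourea.

**What should she change?**

She should replace TMP entirely, since any remainder still competes. Tertiary N-ethylmorpholine forms no stable adduct. She should add amine, iodine, N-ethylmorpholine and thiourea in that order.

**Should she limit the new base to preserve Fmoc?**

No, a large excess improves yield and spares Fmoc. Her substrates are untested, so she should pilot 10–20 equivalents.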